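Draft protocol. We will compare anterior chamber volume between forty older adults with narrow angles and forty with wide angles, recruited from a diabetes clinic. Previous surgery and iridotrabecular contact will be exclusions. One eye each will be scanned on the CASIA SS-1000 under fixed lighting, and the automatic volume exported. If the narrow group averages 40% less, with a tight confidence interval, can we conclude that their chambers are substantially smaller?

Comments. Correlation between fellow eyes is the obvious objection, but you take only one per person.

You do rely on unedited machine outlines, which can be consistently wrong where edges are indistinct. That matters when the misplaced portion is a sizeable share of the quantity wanted. The iris loses about 7-10% through a clipped root and pupil margin, probably because both show up poorly.

Your outcome, however, is the chamber. In such eyes, on this instrument, it reads only about 1% high, with narrow and wide angles alike. The automatic value is adequate for a 40% contrast, and your conclusion would stand. Proceed as drafted:

1. Scan each eye under the fixed lighting.
2. Export the automatic chamber volume, without retracing or adjustment.
3. Report the group difference with its confidence interval.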